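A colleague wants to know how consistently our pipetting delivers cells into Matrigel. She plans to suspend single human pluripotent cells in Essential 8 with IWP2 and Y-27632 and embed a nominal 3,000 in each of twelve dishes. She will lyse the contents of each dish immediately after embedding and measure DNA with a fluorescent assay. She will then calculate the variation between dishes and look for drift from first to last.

The medium in this plan needs no change. The same mixture is a concern when sparse embedded cells must grow into colonies, because they die despite Y-27632. For that purpose, 1% human serum albumin is added by default and its benefit is checked against day-5 counts without it, as outcomes vary between labs.

Here, the cells are lysed as soon as they are embedded. The DNA signal reflects what the pipette delivered, and whether those cells would have survived the week has no bearing on it. Neither albumin nor CloneR would help answer her question.

She should include cell-free Matrigel blanks, prepare her standards in the same background, and confirm that 3,000 cells fall within the assay's linear range. After subtracting the blank, she can calculate the coefficient of variation as 100 × standard deviation / mean and plot the readings in dispensing order. Reading each lysate in duplicate will help separate assay noise from delivery error.

I recommend that she run the twelve dishes in the proposed medium.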